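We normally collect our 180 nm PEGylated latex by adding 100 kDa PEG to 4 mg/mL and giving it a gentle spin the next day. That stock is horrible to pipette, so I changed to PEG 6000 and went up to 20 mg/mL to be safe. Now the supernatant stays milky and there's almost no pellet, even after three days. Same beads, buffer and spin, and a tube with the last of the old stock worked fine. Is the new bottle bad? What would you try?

The bottle is probably fine, and PEG 6000 is just too small at that concentration. On PEGylated latex, chains this short can need roughly 40 to 50 times the mass concentration of 100 kDa PEG, and you've only gone up fivefold. Depletion attraction reaches roughly as far as the coil size, and you've gone from a radius of about 15 nm to 3 nm. At that range, the beads' PEG coat and any charge repulsion can keep them apart, and short chains may partly penetrate the coat.

I'd try these, in order:

- Go back to 100 kDa at 4 mg/mL, using a thinner stock. At 20 mg/mL it should pipette reasonably, and you add one volume to four of sample. Make it in your buffer and roll it overnight.
- If that adds too much volume, screen PEG 20,000 or 35,000 at 10, 20, 40 and 60 mg/mL.
- To use the 6000, screen 50, 80, 100, 150 and 200 mg/mL from a 400 mg/mL stock, keeping the bead concentration equal. The threshold is uncertain for your coating, and your usual 4 mg/mL may be well above the minimum, hence the wide range. Once past the threshold, the beads should settle quickly, though the viscosity may call for a longer spin and there's more PEG to wash out.

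Run small tubes overnight and take the lowest concentration that clears the supernatant and gives a pellet that redisperses in plain buffer. If you need beads today, about 15,000 to 20,000 g for 30 minutes should pellet them, though you should test redispersion on an aliquot first. Keep the milky batches, as your beads can be recovered the same way.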